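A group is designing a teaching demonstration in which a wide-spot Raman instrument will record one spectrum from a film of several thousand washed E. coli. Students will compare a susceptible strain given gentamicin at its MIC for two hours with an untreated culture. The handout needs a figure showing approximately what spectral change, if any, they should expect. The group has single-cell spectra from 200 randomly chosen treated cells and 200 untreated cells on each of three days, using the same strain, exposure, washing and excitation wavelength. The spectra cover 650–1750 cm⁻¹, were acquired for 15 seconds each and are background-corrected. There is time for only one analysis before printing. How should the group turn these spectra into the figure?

The classroom instrument will collect light from several thousand cells at once, so its spectrum should be close to the sum of their individual signals. The existing cells were chosen randomly and match the demonstration in strain, exposure, washing and wavelength. Averaging them therefore imitates what the wide spot does physically.

The dose and timing could complicate this. Far below the MIC, or after a few minutes, little would change, while a much harsher exposure could leave mostly leaking, dead cells. Two hours at the MIC may well give a mixture of damaged and nearly normal cells. That would matter for describing individual responses, but the film will contain the same mixture. Clustering the spectra or selecting strong responders would only exaggerate what students should see.

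With ten cells, a few oddities could dominate the mean. At 200 per condition, noise from the 15-second acquisitions falls about fourteenfold, and further cells would probably matter less than differences between days. Much longer illumination could damage cells, but nothing here suggests damage, and both groups were measured alike. The spectral window includes the main nucleic acid and protein bands, so it is adequate.

Film thickness will change the overall brightness, which makes relative band heights the useful comparison. Strongly scattering cells will also contribute more to the film, so normalizing every cell first would give the wrong weighting. Scaling belongs after averaging. The classroom instrument may broaden peaks or add background, but that is tolerable in an approximate guide.

I would average the background-corrected spectra for each condition within each day, scale those six means to equal total area, and plot the overall treated and untreated means together. Beneath them should go the treated-minus-untreated difference, with any magnification labelled and the three daily differences drawn faintly as the one check. The caption should point out only features that agree across days, and say that little change is expected if none do. I am confident this is the right prediction to print, though a small difference may not be visible in a single classroom measurement.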